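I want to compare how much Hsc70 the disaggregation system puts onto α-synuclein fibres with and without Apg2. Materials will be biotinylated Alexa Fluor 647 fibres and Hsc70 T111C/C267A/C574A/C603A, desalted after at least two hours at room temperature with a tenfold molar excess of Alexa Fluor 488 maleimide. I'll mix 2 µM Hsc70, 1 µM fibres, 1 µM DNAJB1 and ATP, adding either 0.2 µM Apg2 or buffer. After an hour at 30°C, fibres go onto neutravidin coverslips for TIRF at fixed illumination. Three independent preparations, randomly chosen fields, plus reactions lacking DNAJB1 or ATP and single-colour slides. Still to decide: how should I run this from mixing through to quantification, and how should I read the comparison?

The maleimide reacts mainly with the introduced cysteine at position 111, in the nucleotide-binding domain, placing about one dye on each Hsc70 away from the substrate-binding cleft. DNAJB1 loads Hsc70 onto fibres by stimulating ATP hydrolysis, and Apg2 promotes nucleotide exchange. The 488 signal per amount of fibre therefore reports the balance of loading and release.

Could the dye impair disassembly enough to make this binding misleading? It would have to disrupt the chaperone cycle substantially, which is unlikely for a single surface label. Both arms use the same labelled protein, and the reactions lacking DNAJB1 or ATP will show whether it still loads by the normal route. Since the quantity being compared is recruitment, a modest change in disassembly rate would not undermine it.

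For each preparation, make one master mix, split it, and add Apg2 or matched buffer. Stagger the starts so that every sample gets one hour at 30°C. Capture on passivated neutravidin coverslips for the same short time, rinse identically in ATP buffer, and image promptly, alternating sample order between preparations. Focus in the 647 channel and acquire the colours sequentially without saturation.

Correct for uneven illumination and for bleed-through using the single-colour slides. Draw fibre masks from 647 alone, exclude clumps, and subtract local background. Divide integrated 488 by integrated 647 for each fibre, which allows for material lost during incubation, and record lengths too. Take the median for each condition in each preparation, then report the three paired ratios with and without Apg2, treating preparations as the replicates.

A ratio consistently above one, with signal well above the omission controls, means Apg2 increases Hsc70 loading per amount of remaining fibre. A ratio below one means it lowers net occupancy, and a ratio near one means no detectable change at one hour.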